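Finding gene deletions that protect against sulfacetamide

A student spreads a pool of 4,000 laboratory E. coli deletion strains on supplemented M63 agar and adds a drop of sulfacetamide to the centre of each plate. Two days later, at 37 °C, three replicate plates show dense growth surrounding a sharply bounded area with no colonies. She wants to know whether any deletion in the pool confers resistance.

She should record the result as inconclusive, continue incubating, and score on day seven. Although 48 hours generally serves for other antibiotic classes, sulfonamide-resistant mutants can remain partly inhibited and take days longer to appear. The lawn grows where drug is scarce, so neither its maturity nor agreement among replicates shows that the zone is ready. Parent-only plates, incubated equally long, reveal background colonies. A week is a practical endpoint, and the minimum wait is unknown. Even then, an empty zone means only that no resistance was detected under those conditions.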